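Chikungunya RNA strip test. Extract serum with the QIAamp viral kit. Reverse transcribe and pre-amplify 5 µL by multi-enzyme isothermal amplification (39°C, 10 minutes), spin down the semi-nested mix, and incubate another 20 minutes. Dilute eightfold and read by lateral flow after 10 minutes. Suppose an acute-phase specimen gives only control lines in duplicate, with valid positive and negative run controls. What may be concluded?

Let's work out how much target reaches the tube. If we extract the usual 140 µL and elute in 60 µL, our 5 µL represents about 12 µL of serum. Assuming a rough detection limit of 10 to 100 copies per reaction, we need around 1,000 to 10,000 copies per mL. Early chikungunya commonly exceeds a million per mL, so even a tenfold loss leaves ample target for 30 minutes of amplification. That margin shrinks towards the end of the first week.

Could abundant product saturate the strip and hide a positive? Labelled product is capped by the probe supply, typically around 100 nM. After eightfold dilution, we load roughly a picomole, broadly comparable to a strip's binding capacity. Erasing the line would take a large excess, so at worst we would expect some weakening.

We should also consider inhibition or failed extraction, since run controls don't test this particular specimen. With early viraemia, we would need to lose a hundredfold or more in sensitivity, which is unlikely with column-purified serum, although only an internal control would check it directly.

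We can report a valid negative: chikungunya RNA was not detected. In the first few days of illness, that argues strongly against chikungunya, though it doesn't exclude infection below the detection limit. If suspicion persists or sampling was late, we would add IgM or paired serology, and test for dengue and Zika as appropriate.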